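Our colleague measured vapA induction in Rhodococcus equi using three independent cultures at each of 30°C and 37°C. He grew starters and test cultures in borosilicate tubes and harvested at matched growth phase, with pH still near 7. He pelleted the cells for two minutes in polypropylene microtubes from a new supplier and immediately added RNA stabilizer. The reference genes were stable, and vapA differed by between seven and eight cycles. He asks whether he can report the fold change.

He can go ahead with the standard calculation. A 30°C baseline becomes suspect when the bacteria have been grown or held in plastic, because some lots induce vapA and conceal much of the temperature response. His cultures grew in borosilicate glass from the starter onward. Their only contact with polypropylene while unstabilized was a short spin, which is reasonable handling. The change of microtube supplier therefore calls for neither a lot comparison nor a repeat experiment.

For each gene, he should subtract the test culture's Cq from the mean Cq at 30°C and raise that assay's measured amplification factor to the resulting power. He should then divide the vapA quantity by the geometric mean of the reference gene quantities. Doing this for every culture lets him show the biological variation alongside the average.

With efficient amplification, a gap of seven to eight cycles is on the order of a hundredfold, as expected for this gene. He should report the value he obtains and describe the growth and harvest conditions in his methods.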